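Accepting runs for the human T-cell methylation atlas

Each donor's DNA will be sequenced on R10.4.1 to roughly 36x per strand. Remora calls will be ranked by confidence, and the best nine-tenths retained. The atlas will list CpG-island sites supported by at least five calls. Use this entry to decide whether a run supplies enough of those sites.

1. Record total and retained calls per site under one genome-wide threshold. Filtering depletes islands disproportionately, so average depth understates their dropout.
2. For each genomic context, count sites that filtering takes below five. This reveals losses that a genome-wide figure hides.
3. Log sites that started below five separately, because filtering didn't cause their absence.
4. If few island sites are lost, accept the run and report the loss. If many are, reprocess with Rockfish, which keeps every call, unless you need 5mC and 5hmC separated, which it cannot do.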